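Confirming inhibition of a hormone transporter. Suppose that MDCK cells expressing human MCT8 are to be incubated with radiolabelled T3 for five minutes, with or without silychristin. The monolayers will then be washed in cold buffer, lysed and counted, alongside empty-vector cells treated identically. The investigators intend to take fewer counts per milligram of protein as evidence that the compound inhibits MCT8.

Expecting a lower signal goes wrong when transport is inferred from target genes in brain organoids fed high T3 periodically for weeks. There, silychristin raises those transcripts above T3 alone, and its activity is detected by reduced T3 loss from the medium.

A five-minute tracer assay, however, counts the hormone that entered the cells, with no gene response in between. Subtract the matching empty-vector counts after normalising to protein, and calculate inhibition as 1 − (treated uptake/vehicle uptake). The investigators should proceed as planned and read lower counts as inhibition.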